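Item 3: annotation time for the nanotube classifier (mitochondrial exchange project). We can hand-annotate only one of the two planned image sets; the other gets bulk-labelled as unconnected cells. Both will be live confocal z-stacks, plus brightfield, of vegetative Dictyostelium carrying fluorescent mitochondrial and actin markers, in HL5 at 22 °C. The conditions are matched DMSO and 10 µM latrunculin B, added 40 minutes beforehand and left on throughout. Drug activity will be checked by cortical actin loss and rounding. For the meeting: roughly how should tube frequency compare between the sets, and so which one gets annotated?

The tempting expectation is that nanotubes need actin, so latrunculin B should remove them and leave DMSO as the only set worth annotating. Ten micromolar for 40 minutes should disrupt the cortex, continuous exposure prevents recovery, and live imaging avoids breaking tubes by fixation. Matched DMSO covers the solvent. Failed drug treatment is therefore a minor worry, particularly with rounding as a check.

But rounding and cortical actin loss don't establish that cells are unconnected. Vegetative Dictyostelium are motile and make frequent contacts, and when they round up they can leave thin membrane strands attached to neighbours or the dish. Weakening the cortex also makes membrane tethers easier to draw out, and a tether can persist without actin inside it. Cells caught dividing may remain bridged. Meanwhile, untreated cells crawl apart and can break their connections quickly. The treated set could thus contain as many tube-like links as DMSO, or more. That is a mechanistic risk, and it doesn't support a numerical ratio.

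Bulk labelling would then teach the classifier that real connections are negatives, particularly those poor in actin. It could also score very well simply by recognising round cells with diffuse actin, and validation against the same labels would conceal the problem. Whether the strands carry mitochondria is a separate question, since an empty tube still makes the label "unconnected" false. Annotating the drug set and bulk-labelling DMSO blindly would be no safer.

Tell the meeting that a drop under latrunculin cannot be assumed and that the order may be reversed. Before allocating the annotation, spend an hour or so counting cell-to-cell links in a few random stacks from each condition, using brightfield as well as fluorescence so that actin-poor strands are included. Annotate whichever set has more links per cell. Bulk-label the other only if it is essentially free of them; otherwise leave it out of training and take the negatives from unconnected pairs in the annotated set.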